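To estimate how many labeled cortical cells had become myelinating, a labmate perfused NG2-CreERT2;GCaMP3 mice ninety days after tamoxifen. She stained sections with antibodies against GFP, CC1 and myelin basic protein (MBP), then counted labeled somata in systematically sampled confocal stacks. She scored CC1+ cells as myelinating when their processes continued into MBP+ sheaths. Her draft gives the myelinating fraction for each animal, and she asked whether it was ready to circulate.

This mouse line can give a misleading picture when cells are picked in living slices by their own GCaMP3 glow. That glow appears to diminish with maturation, so an electrophysiologist tends to collect differentiating cells and overlook myelinating ones. A linear I–V curve and CC1 staining would not expose the mistake, since both stages have them.

Her cells, however, were detected in fixed tissue with an antibody against GFP. The antibody recognizes the GFP-derived portion of GCaMP3, and the signal comes from the staining, so a cell need not fluoresce well on its own to be counted. The selection step that causes trouble at the rig is absent. She also established myelination from attached sheaths, which is the appropriate evidence.

I told her to keep the analysis as it stands. For each mouse, she should divide the number of GFP+ cells with MBP+ sheaths by all GFP+ cells counted, then report the mean and spread across animals. The result describes the lineage labeled at induction, as she intended, and the draft can go out.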